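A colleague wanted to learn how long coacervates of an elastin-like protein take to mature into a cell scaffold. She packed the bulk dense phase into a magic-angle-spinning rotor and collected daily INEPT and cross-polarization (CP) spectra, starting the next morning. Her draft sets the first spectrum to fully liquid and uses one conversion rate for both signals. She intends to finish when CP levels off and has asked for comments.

The shared rate is the main thing to change. It assumes that INEPT must fall as solid builds up. Yet liquid can survive inside a solid shell, and its INEPT signal can become stronger and sharper over weeks, probably through faster tumbling. Her model cannot represent that outcome.

I would revise the work in this order.

First, she should give each signal its own curve, leaving INEPT free to dip and then climb.

Second, she should pack a fresh rotor, acquire both spectra at once, and repeat them through the first two days. Solid may form within hours, so even that earlier start cannot be labeled fully liquid.

Third, the initial slopes need independent fits. Protein moving at intermediate rates can escape both experiments, which may explain any imbalance.

Fourth, she should continue for weeks beyond the CP plateau, when INEPT may still be growing, and treat session differences of around 10% as uncertain.

Fifth, she should track areas, linewidths, and the emergence of J multiplets. With measured proton and carbon transverse relaxation times, she can calculate area/exp(−tH/T2H − tC/T2C), using her total transfer delays for tH and tC. A gain that disappears after this correction needs no extra liquid protein to explain it.

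Sixth, she should age spare samples, verify that the condensed phase survives, and examine their supernatants on gels. Fragments or an intensifying full-length band would point to cleavage or dissolution as another source of sharp lines.

Finally, her bulk sample may build CP more slowly than dispersed droplets would, with hardly any dip and a weaker late rise.

Findings are mixed across laboratories, and a material that hardens throughout may show no rise at all. The extended series will tell her whether it occurs in this scaffold.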